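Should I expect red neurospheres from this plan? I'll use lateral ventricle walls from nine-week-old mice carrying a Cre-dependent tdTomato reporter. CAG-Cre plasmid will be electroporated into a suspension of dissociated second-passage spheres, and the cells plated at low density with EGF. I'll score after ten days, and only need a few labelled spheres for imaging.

Best answer: With any label delivered to a mixed population, ask whether the cells that matter get their share, since those left out grow on invisibly. In zebrafish embryos, a single heat shock leaves most heat-activated DNA barcodes unedited, probably because the switching enzyme is available too briefly.

For your lineage to be excluded, something would have to keep the plasmid from it. That is probably what happens when adults are electroporated from the ventricle: DNA mostly enters the ependymal lining, and essentially no spheres are labelled.

But you are electroporating dissociated sphere cells. There is no ventricular wall to favour one layer, and the sphere-forming cells are bathed in plasmid along with the rest. Expect a mixture of red and unlabelled spheres, depending on ordinary transfection efficiency and survival. Go ahead, and pick your red ones on day ten.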